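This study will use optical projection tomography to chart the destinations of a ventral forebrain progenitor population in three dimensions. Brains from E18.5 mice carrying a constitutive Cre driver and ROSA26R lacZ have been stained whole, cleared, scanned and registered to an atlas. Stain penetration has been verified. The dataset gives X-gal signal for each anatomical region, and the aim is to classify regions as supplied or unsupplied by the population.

Signal in any voxel requires both Cre recombination and sustained reporter expression, and no scanner can recover descendants lacking either. Thresholding alone therefore cannot classify a region as unsupplied.

Driver performance will be assessed first, given that ROSA26R marks the majority of adult forebrain neurons when the driver is suitable. We will establish that Cre acts efficiently in progenitors before the relevant neurons arise, and remove any residual neomycin cassette from the driver.

Reporter completeness will then be tested locally, because laboratories differ on it. Qualitative evidence, confined to Fgf8-CreER and Fgf17-CreER lineages, suggests that some neurons go unlabeled even in late gestation, by an unknown mechanism. For negative regions central to our conclusions, a separate Tau-lox-STOP-lox-mGFP-IRES-nLacZ cohort will be processed identically at E18.5. Progenitor zones will be excluded from this comparison because the Tau reporter is neuronal.

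Regions positive only in that cohort will be scored as probable ROSA26R false negatives. Regions negative in both will be scored as having no detected contribution. No correction factor will be applied to counts.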